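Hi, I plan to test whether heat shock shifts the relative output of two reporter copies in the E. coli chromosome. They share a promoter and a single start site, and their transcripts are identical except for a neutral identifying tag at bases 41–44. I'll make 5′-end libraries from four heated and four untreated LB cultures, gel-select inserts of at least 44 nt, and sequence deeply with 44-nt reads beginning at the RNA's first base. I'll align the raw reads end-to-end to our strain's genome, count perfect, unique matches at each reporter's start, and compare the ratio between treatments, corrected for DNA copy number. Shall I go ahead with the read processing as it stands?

Each count represents a 44-nt read that begins at a reporter's start site and matches that copy alone without error. The first 40 bases are shared, so assignment rests entirely on the last four. Because sequencing begins at the RNA's first base, the read just covers the tag, and because inserts are at least 44 nt, it ends before the adapter. Aligning raw reads end-to-end preserves those bases, which trimming or soft clipping could remove.

A read could be credited to the wrong copy if sequencing errors converted one tag into the other. That requires the right substitution at every distinguishing position, so errors will overwhelmingly cause rejection instead. Shorter inserts that slip through the gel will likewise generally fail to match. Reads from a native copy of the promoter could contribute only by matching all 44 bases, in which case they would not be unique.

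A copy could also lose counts without producing less RNA, if its tag ligates, amplifies or sequences less well. With libraries prepared alike, that bias should multiply the ratio by the same factor in both treatments and cancel. Heat may alter start-site choice or RNA decay, but the shared promoter and transcript sequence, with a neutral tag, give little reason for either to affect one copy selectively. Heat can also change replication and hence the relative dosage of two loci, which the DNA copy-number correction addresses. Four cultures per treatment supply the biological variation against which to judge a shift.

None of these routes poses an appreciable risk of the processing creating or hiding a change in relative output. The read processing can go ahead as it stands.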